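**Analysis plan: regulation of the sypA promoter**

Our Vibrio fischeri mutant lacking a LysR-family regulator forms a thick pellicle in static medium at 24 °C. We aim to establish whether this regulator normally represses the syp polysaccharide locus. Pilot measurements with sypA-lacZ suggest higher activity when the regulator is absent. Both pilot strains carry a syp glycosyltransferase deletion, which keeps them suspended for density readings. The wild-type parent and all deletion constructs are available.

**1. Make wild type versus the regulator mutant, both with syp intact, the primary comparison.** Give them the same reporter as the two pilot strains and measure all four. The pilot pair alone cannot answer our question. Interrupting polysaccharide synthesis can change the regulator's effect on the locus, even when all other known regulators remain, so clear repression in nonproducers may be negligible in producers.

**2. Match the phenotype's conditions.** Every run will include independent cultures of all four strains, grown statically at 24 °C and harvested together when the mutant's pellicle forms. Shaken cultures may respond differently.

**3. Check sampling.** We will homogenize each complete culture and verify that replicate aliquots agree, since this precaution is unvalidated and clumps can bias the primary comparison. Activity in Miller units will be 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If aggregates remain, all strains will be thoroughly lysed and normalized to total protein in the assayed lysate.

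**4. Estimate both effects.** We will report the mutant-to-parent ratio and absolute difference within each background. A two-way ANOVA on log activity will include regulator status, glycosyltransferase status and their interaction, which tests whether the ratios differ.

**5. Apply fixed interpretation rules.** Closely agreeing estimates will justify using the nonclumping pair under these conditions. An effect confined to that pair will trigger strain reconstruction to exclude secondary mutations. If reproduced, it will be reported as background dependent, with no claim of repression in normal biofilms.

**6. Follow up a small primary effect.** We will examine cellulose and other matrix components using deletions and reporters. The pellicle could require Syp without much change in syp transcription.

Evidence for such background effects is sparse and their mechanism is unproven, so this plan assumes neither a size nor a direction.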